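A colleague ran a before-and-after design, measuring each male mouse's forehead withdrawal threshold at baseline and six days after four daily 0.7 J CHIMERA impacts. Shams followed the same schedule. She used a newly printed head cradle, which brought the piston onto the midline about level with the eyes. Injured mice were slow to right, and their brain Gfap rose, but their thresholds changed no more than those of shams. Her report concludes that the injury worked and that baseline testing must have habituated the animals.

The cradle deserves attention before habituation does. Contact level with the eyes is several millimeters ahead of bregma. Blows over bregma can produce clear facial allodynia, while identical blows about 5 mm forward leave sensitivity almost normal. Using each mouse as its own control cannot recover an effect the injury never produced.

Neither of her checks settles the matter. Righting is delayed about equally at both positions, and brain glial markers can rise at either.

She should ink the piston, locate the mark against external landmarks, and adjust the cradle until contact is over bregma. She should then run sham, original-position and bregma groups at unchanged energy, all with baseline testing. Fitting change in threshold = sham change + site effect gives the contrast between positions, which needs its own confidence interval. Grimace scoring near day five and trigeminal Egr1 near day seven would corroborate the bregma group as a positive control.

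Support for this placement effect is limited and defines no sharp boundary, so her own comparison should decide the explanation.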